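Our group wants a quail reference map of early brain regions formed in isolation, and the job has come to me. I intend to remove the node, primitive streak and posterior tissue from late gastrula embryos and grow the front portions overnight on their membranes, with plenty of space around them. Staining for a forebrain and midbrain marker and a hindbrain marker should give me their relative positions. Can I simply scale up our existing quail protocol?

Position is my whole readout, and the equivalent chick preparation gives me reason to be careful. When those explants sit loosely confined with an open midline slot, OTX2 often ends up behind KROX20. In HH4 chick tissue, bringing the edges together and confining tightly gives a healed midline and normal order over a day. Quail could well behave similarly, but I should check before changing our protocol.

I will prepare about ten explants our usual way and ten with the slot closed. For the second set, I will nudge the sides into contact with an eyelash knife, ring the tissue closely with small membrane burns from a soldering iron at 250°C, and make sure the sides still meet. I will note the original head end in both sets.

Next day I will inspect the midlines and score order wherever both markers appear, keeping CHORDIN-positive pieces apart. If reversals occur in the open set and the closed set heals in normal order, I will switch methods for the map. The small comparison comes before any scaling up.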